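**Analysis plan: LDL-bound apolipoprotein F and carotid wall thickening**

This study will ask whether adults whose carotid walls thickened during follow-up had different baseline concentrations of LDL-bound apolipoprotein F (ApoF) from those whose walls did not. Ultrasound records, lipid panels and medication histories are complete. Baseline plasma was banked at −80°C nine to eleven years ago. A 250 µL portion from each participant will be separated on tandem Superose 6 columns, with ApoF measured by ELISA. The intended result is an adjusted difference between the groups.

**Primary variable.** Baseline LDL-bound ApoF will be defined as (LDL-peak ApoF + 96 kDa-peak ApoF) / 0.25 mL. Prolonged freezing shifts ApoF from LDL into the smaller peak, so LDL-only values would lie near zero and could produce a false null result. The 470 kDa HDL-associated pool appears unaffected and will be excluded.

**Derivation.** ELISA coverage will begin before LDL and continue past albumin. Cholesterol and size standards will identify the peaks, and valleys in the ApoF trace will set their limits. Each peak's amount will be the sum of concentration times volume over its fractions. No fixed storage multiplier will be used, because the rate of release is poorly defined.

**Quality control.** Runs recovering less than about 90% of unfractionated plasma ApoF will be investigated. Fresh plasma will be checked for absence of the 96 kDa peak.

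**Comparison.** Groups will be matched on storage duration and compared by regression, adjusting for age, sex, lipids and medication. Results will be labeled as reconstructed group estimates, since supporting evidence is sparse and exact individual recovery is unproven.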